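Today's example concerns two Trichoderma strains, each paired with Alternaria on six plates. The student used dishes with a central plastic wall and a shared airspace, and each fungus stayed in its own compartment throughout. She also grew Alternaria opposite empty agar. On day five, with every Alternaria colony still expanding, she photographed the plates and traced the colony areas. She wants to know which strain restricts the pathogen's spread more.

Compare the traced areas directly, treating each plate as one replicate. For every paired plate, calculate percentage inhibition as 100 × (C − T)/C, where C is the mean control area and T is the Alternaria area on that plate. Then report the difference between strains with its confidence interval.

When would I distrust a photograph? I would distrust it if Trichoderma had entered the other colony and we were asking how heavily it had colonized. An invader can advance underneath, along the agar, or grow more thickly over the same patch, so equal coverage can conceal unequal amounts of fungus. That question calls for harvesting the whole pathogen colony and counting Trichoderma DNA copies by absolute qPCR with specific primers.

But remember where her fungi grew. Each remained on its own side of a wall, so there is no invading mycelium to count. She is asking how far Alternaria spread, and her photographs record exactly that. She should go ahead with the areas she has.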